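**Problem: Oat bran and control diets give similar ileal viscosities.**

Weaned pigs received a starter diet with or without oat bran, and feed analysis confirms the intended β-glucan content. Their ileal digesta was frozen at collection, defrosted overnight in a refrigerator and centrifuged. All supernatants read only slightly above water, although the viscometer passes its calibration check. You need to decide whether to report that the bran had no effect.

**Likely cause:** A freeze and a gentle thaw can erase practically the whole β-glucan signal, probably because the polymer aggregates and fails to redissolve. Repeating the cold preparation will not settle the question.

**Remedy:**

1. Mix the thawed digesta, set some aside, and spin the rest at 12,000 × g for 10 minutes.
2. Divide the supernatant between two tubes. Seal one, heat it at 80°C for 10 minutes, mix it and let it cool.
3. Do this for every control too, as heat alone can roughly double their readings.
4. Measure all tubes at one temperature and shear rate, such as 20°C and 129 s⁻¹. Choose a cone that allows for a hundredfold rise or more.
5. Report both readings, and take heated bran minus heated control as the effect.

**Cautions:** The mechanism is unproven. To check that any rise comes from β-glucan, add lichenase to a heated, cooled aliquot and look for a drop toward control values. Heated results describe thickening capacity, so use fresh, unheated digesta for physiological values.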